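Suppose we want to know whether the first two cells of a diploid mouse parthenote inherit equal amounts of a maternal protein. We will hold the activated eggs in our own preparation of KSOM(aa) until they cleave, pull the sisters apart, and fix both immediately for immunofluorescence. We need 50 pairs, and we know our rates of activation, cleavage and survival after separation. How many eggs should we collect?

You may remember that separated parthenote blastomeres reach the blastocyst stage erratically in home-made KSOM(aa), and that a study needing blastocysts should start with a commercial human IVF medium. Now look at when our cells are fixed. It happens immediately after separation, so they never have to develop alone. Both sisters survive nearly every split, and that survival is what this experiment needs.

The ordinary calculation is therefore right. Multiply the fractions that activate, cleave and survive separation as a pair, divide 50 by the product, and add enough for staining losses. We keep our medium and go ahead.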